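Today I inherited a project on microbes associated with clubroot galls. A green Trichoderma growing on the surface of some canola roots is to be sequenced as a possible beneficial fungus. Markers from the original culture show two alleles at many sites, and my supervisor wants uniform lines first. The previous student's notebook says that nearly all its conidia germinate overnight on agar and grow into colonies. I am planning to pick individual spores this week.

I should check whether picking spores will give me enough lines. It works poorly for the clubroot organism itself, which needs a living host and seldom establishes from one resting spore. There, taking all the spores from one washed host cell gives far more reliable infection and usually a nearly pure isolate. My fungus, though, forms colonies from almost every conidium on agar. There is no establishment problem to solve, so ordinary single-spore isolation is the right choice.

1. I will suspend conidia from a young culture in sterile water with a trace of wetting agent, mix well, and filter out hyphal fragments. I will look under the microscope to make sure that clumps have separated.
2. I will count the spores and dilute them so that each water agar plate receives a few dozen. Wide spacing will let me lift one without touching another.
3. After overnight incubation, I will find germlings that clearly come from a single conidium and have no close neighbours. I must do this early, before the hyphae meet.
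4. I will cut out about twenty with a sterile needle and put each on its own potato dextrose agar plate. Taking several gives me a better chance of recovering the different genotypes in the original culture.
5. Once they sporulate, I will repeat the isolation from each, in case I carried over an unseen second spore.
6. I will rerun the markers that showed two alleles, with the original culture alongside. Each haploid line should show one allele per single-copy marker, and I will purify any doubtful line again.
7. I will store stocks of the clean lines promptly and extract sequencing DNA from those same cultures.

I will keep distinct genotypes separate and tell my supervisor how many I found, since any one line represents only part of the starting culture.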